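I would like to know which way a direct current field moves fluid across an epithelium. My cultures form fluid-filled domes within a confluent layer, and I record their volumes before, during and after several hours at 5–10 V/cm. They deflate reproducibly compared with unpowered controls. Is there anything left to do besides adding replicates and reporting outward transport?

**Best answer:** Your domes are attached to a sheet that can migrate at those field strengths. This movement, called electrotaxis, can empty a dome even while transport is inward, probably by damaging its rim. Replicates would reproduce the same misleading sign, so you need to stop the sheet and confirm that it has stopped.

1. On flat monolayers at your working field, titrate the PI3K inhibitor LY294002 to near-zero velocity along the field. About 25 µM stalls kidney cells, whereas 50 µM can send them backward. Avoid blebbistatin, which relaxes the wall and changes inflation itself.
2. Take out any silicone stencils, because they can absorb the drug. Preincubate for one hour and perfuse at the same concentration.
3. Prepare field and sham groups, each with and without drug. Try 7.5 V/cm, with one hour of baseline, four of stimulation and three of recovery.
4. Collect 1 µm confocal slices at least every ten minutes, including the neighboring monolayer. Divide each lumen's volume by its baseline.
5. Measure velocity around each dome, since stalling can be patchy. Choose a cutoff from sham motion without seeing the volumes, and use it for every group. Infer transport only from domes that pass, and report moving ones separately.
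6. Compare stationary, stimulated domes with drug-treated shams, and plot volume change against local speed. Expect deflation to give way to inflation as movement slows.
7. Test whether ouabain, bumetanide or CFTR inhibition reduces the inflation. If domes still deflate, exclude residual movement and leaks before calling it outward transport.

The field appears to fill a lumen whichever cell surface lines it, but that remains provisional. Support in domes comes from a single cell line and an inhibitor that might itself affect transport, so claim a direction rather than a rate.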